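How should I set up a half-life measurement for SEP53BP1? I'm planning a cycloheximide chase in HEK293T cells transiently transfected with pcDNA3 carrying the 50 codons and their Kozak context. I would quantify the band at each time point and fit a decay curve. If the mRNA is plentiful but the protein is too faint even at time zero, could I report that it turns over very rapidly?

You would be mistaking a construct problem for evidence of rapid decay. That minimal plasmid gives plenty of message and no detectable SEP53BP1 in HEK293T cells, yet the same protein becomes visible when its native leader is included, upstream AUGs and all. For the strongest starting signal, insert the whole V3 leader, roughly 400 nucleotides, ahead of the ORF and convert its two upstream AUGs to GCG. Shortened versions yield less, and generic spacer sequence won't help. Rebuild the plasmid that way, then run the chase and fit the decay of that band.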